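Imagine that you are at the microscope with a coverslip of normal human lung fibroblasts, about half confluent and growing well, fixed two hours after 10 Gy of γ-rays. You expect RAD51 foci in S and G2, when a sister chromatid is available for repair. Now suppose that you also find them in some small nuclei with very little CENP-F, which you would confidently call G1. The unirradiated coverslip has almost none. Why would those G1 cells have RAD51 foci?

They can have them because they were not in G1 when you irradiated them. A cell takes the dose before dividing, goes through mitosis, and leaves two damaged daughters for you to fix. We know that this happens in such fibroblasts at this dose and time.

You may object that the G2 checkpoint should stop it. Do not count on that. The parents may be G2 cells that escape arrest, or they may be cells that were already in mitosis. Your coverslip does not settle which, and you can run the test without knowing.

Would better staining help? CENP-F tells you the phase at the moment of fixation, however carefully you calibrate it. A quick EdU pulse marks cells that are copying DNA, and a cell about to divide has finished doing so. To separate newcomers from cells that were in G1 all along, you stop the newcomers from arriving.

So grow a sister culture, add 50 ng/mL nocodazole an hour before irradiation, and leave it there until you fix, two hours after the dose. Include a vehicle culture and unirradiated versions of both. Stain them all for CENP-F and RAD51, counterstain the DNA, and compare their G1 nuclei.

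Before you believe the comparison, ask two things of that same experiment. Have anaphases and telophases disappeared? Do S and G2 cells still form their foci? If either answer is no, try another mitotic inhibitor or live tracking. And if early S cells or cells slipping out of arrest might look like G1, try supplying EdU the whole time and counting only unlabeled, CENP-F-low, 2N nuclei.

Now read the result. If nothing changes, carry-over was negligible in your culture. If some signal goes, only what is left can possibly be a G1 response. If all of it goes, as it can in these cells, conclude that it came through mitosis, and use the block from then on.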